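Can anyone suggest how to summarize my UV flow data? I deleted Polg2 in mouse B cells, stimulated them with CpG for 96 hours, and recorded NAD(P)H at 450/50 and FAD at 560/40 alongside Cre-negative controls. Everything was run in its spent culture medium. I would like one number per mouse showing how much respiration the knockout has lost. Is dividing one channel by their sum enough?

You can calculate FAD/(NAD(P)H+FAD) from median intensities, but it will not measure lost respiration, and your knockout could even look more oxidative. A sudden respiratory block lowers that number because NADH builds up. With a sustained fault in mitochondrial DNA replication, stimulated B cells can instead retain roughly resting NAD(P)H, which pushes the number up.

Repeat the run with unstimulated cells of both genotypes, and plot each channel separately to see whether the activation gain is missing. Replace the spent medium, since glucose availability can alter the difference. Give parallel tubes 45–60 minutes in assay medium with or without glucose, and keep the temperature steady.

Most importantly, take a baseline and then add oligomycin, starting your titration around 10 µM. Keep reading until NAD(P)H stops changing. It should increase in respiring cells, so a high ratio that comes with barely any increase points to defective respiration.

The reversal rests on limited mouse B cell work, and other groups report mixed outcomes. Check it in your knockout by measuring oxygen consumption.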